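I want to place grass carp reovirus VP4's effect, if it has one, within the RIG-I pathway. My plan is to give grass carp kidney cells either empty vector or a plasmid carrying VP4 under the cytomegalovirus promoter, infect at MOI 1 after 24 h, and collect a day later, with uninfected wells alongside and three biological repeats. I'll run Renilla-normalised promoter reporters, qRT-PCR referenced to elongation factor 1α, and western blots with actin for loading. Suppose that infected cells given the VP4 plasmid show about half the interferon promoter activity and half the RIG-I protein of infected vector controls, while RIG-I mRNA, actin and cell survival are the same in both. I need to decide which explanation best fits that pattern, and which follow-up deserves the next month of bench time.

Suppose a month of work established that VP4 removes RIG-I, and this later proved irrelevant to infection. The step invisible to empty vector, Renilla and actin would be the delivery of VP4 itself. The plasmid supplies it a day early, from a strong promoter and without its capsid partners. To mislead, that excess would have to create an activity that viral VP4 lacks. Capsid proteins are abundant during infection, so dose alone is unlikely to do so, and unchanged actin and survival argue against gross toxicity. Timing is the more credible difference, but it chiefly affects how much VP4 contributes naturally, rather than where it can act. Since both infected groups also make viral VP4, the comparison measures the effect of extra, earlier protein.

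A second route to error is assuming that the lost RIG-I causes the reporter decrease. RIG-I is interferon-inducible, so a block further downstream could lower it secondarily. That feedback would act through transcription, however, and should lower RIG-I mRNA as well. The unchanged mRNA makes it a poor explanation, although an additional downstream target remains possible.

The best reading is therefore that VP4 lowers RIG-I protein post-transcriptionally, dampening interferon induction at the sensor. Increased degradation is likeliest, with reduced translation the alternative. The month should go to a cycloheximide chase of RIG-I with and without VP4, alongside rescue with MG132 for the proteasome and bafilomycin A1 or chloroquine for the lysosome. Run these in uninfected cells, since lysosomal inhibitors can also impair reovirus entry, and include a blot comparing plasmid and viral VP4 levels. A shorter half-life with inhibitor rescue would establish degradation. Co-immunoprecipitation can then test association, while suppression of reporter activity driven by RIG-I, but not by MAVS or TBK1, would confirm the position in the pathway.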